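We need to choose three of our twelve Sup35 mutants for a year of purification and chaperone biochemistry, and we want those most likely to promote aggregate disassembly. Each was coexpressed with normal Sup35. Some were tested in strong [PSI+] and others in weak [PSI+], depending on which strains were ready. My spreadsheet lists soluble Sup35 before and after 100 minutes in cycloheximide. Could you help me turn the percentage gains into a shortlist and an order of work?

Hold off on sorting by gain, because that could discard good candidates tested in weak [PSI+]. Aggregates continue to take up monomer without translation. In a weak variant this pulls soluble protein down, whereas a readily fragmented variant may show no fall. An unchanged signal can therefore represent substantial extra release in one background and nothing in the other.

Build the shortlist this way.

1. Give every mutant a control with the same variant, two wild-type copies and matched total expression. Ideally, test all twelve in a common variant, since sensitivity differs between variants.
2. Convert your data to R = soluble after / soluble before. Provisionally keep mutants whose R exceeds their own control's, including those at or below 1.
3. Confirm the timing in a wild-type pilot, then repeat with at least five log-phase cultures per strain. Take a starting sample and divide each culture between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride, an Hsp104 inhibitor. Resample after about 100 minutes.
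4. Measure soluble Sup35 by gel entry after 2% SDS at 53°C, and total Sup35 after boiling.
5. Advance a mutant only if statistics support both a higher R than wild type and a reduction of its R by guanidine that restores the decline. Consult guanidine-treated wild type for general effects. A mutant that stays flat in both arms may just incorporate poorly, making it a bad investment for your purpose.
6. Verify on semi-denaturing agarose gels that cycloheximide shrinks polymers and that they are larger with guanidine.
7. Retest negatives at a higher mutant-to-wild-type ratio, and exclude none merely for failing to cure.

Start with the three that pass both comparisons most reproducibly. Their order is not a ranking of release rates. This signature has been characterized with only one mutant and a kinetic model, so use the biochemistry to test release directly.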